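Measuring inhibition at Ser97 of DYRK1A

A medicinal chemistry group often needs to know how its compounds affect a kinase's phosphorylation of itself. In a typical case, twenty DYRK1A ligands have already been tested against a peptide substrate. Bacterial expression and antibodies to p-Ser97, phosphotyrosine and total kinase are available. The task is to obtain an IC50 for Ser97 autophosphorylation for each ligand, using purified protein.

Success depends chiefly on the protein. Use the activation-loop phosphomimetic Y319E, or Y319D, expressed in E. coli at about 6 °C.

Ser97 is phosphorylated once, during folding, so mature enzyme treated with lambda phosphatase recovers essentially no signal with ATP. Cold expression holds the reaction back, but wild type made this way also fails to respond. The likely reason is that cold suppresses an earlier, necessary tyrosine phosphorylation, which the mutation imitates. Tyr321 must remain intact, since acidic substitutions there cause aggregation.

Clone the mutant into a cold-shock vector with N-terminal GST and C-terminal Twin-Strep tags. Induce with 1 mM IPTG for 24 hours at 6 °C. Purify it cold on Strep-Tactin and then glutathione resin, leaving it on the beads without phosphatase treatment. Before screening, test mutant and wild type with and without ATP. Only the mutant should gain p-Ser97, although both should phosphorylate a peptide similarly.

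Suspend 0.5 pmol kinase in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP. At 37 °C, incubate with compound in 1% DMSO for 30 minutes, add BSA to 0.1 mg/ml for another 30 minutes, and then add 100 µM ATP for two hours. Using 1 mM ATP can weaken inhibition.

Elute in SDS-urea buffer and blot with all three antibodies. Calculate relative activity as (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal), and fit a four-parameter logistic curve. A ligand selective for the folding intermediate blocks Ser97 while sparing tyrosine and peptide phosphorylation, whereas a conventional inhibitor blocks all three.

The mutant probably models the intermediate only partly, so confirm hits on wild type, adding compound before cell-free translation or before induction in cells. The procedure is established only for DYRK1A.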